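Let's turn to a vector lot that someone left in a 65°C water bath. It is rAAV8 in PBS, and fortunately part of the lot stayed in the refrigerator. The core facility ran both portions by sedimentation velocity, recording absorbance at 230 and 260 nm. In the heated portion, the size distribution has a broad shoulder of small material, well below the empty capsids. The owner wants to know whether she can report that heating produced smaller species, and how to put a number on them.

When should small species in an AAV sample make you doubtful? They should when they are counts from mass photometry on bare glass. There, capsids landing and leaving are accompanied by spurious events below 2 MDa. Heating changes how well capsids stick, so even an unheated control gives you the wrong baseline.

But look at how her data were collected. The centrifuge follows absorbing material moving through solution. Nothing depends on a particle landing on a coverslip, so that source of false counts is absent. In fact, this is the measurement we would have requested to settle the question.

So she can analyze it in the ordinary way. She checks the fit residuals, integrates the distribution below the empty capsid peak, and divides by the total integrated signal. She does that for both portions and compares them. The two wavelengths help with identity, because DNA absorbs relatively more at 260 nm and protein at 230 nm. She then reports the increase in slowly sedimenting material as a share of the absorbance analyzed.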